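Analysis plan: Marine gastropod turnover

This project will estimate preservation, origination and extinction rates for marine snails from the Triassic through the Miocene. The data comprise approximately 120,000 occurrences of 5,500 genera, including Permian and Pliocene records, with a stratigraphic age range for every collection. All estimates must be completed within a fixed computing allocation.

We will use PyRate's Gibbs sampler for speed and exclude Gamma preservation heterogeneity (-mG). Combining them risks false convergence, in which replicates pass individual diagnostics yet yield sharply conflicting preservation rates. No single run will therefore be accepted alone. Ten age-randomised replicates will be compared in each time bin before pooling, and major discrepancies will trigger independent chains on identical ages. Excluding -mG should make Gibbs and Metropolis-Hastings estimates virtually indistinguishable, which we will verify on a subset. Diversification rates will come from LiteRate, with unmodelled preservation differences among lineages reported as a limitation.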